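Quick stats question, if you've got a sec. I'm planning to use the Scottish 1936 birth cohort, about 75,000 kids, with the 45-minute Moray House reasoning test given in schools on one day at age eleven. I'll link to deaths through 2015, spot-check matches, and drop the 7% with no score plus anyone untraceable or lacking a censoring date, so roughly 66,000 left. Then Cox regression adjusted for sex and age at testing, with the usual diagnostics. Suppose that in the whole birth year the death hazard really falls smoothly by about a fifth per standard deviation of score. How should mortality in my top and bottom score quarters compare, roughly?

Cox effects multiply, so you raise the per-SD hazard ratio to the distance between groups. With roughly normal scores, the outer quarters average about 1.27 SD either side of the mean, putting them 2.5 SD apart. Might the absentees distort that? They could be lower-scoring and sicker, but losing them mainly shifts baseline mortality and slightly narrows the spread. To move the slope much, that 7% would need a very different relationship between score and death, which is unlikely for absence on one school day. So expect about 0.8^2.5, or 0.57. Your top quarter's death hazard should be roughly 40–45% lower, or equivalently the bottom quarter's about 1.75 times as high.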